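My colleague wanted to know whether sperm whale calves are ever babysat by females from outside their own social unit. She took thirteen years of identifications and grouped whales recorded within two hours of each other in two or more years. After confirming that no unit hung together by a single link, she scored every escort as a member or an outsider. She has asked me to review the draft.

Pooling all years is customary, but links only accumulate, so escorts from a gradually merging unit get scored as members. Mergers create many links and can pass her check. She should build annual networks from 2x/(a+b), with x the days two whales shared a cluster and a and b each whale's days identified. Eigenvector modularity exceeding about 0.3 suggests subsets. Those moving from separation to lasting company should remain distinct units, with the merger dated; those merely fluctuating remain one. That distinction lacks a validated threshold, so she should score escorts under both groupings.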